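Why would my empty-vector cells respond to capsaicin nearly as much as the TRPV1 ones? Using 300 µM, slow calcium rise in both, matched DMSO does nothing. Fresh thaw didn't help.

Your capsaicin concentration is almost certainly too high. TRPV1 is usually saturated by 1 to 10 µM, whereas 300 µM can disturb membranes and release stored calcium without it.

Try 10 nM, 100 nM, 1 µM and 10 µM on separate wells, finishing with ionomycin to check dye loading. TRPV1 cells should respond within seconds while empty-vector cells stay flat. Confirm that 10 µM capsazepine blocks the response to 100 nM.

The slow rise in your TRPV1 cells also makes me question their expression, as working channels should respond quickly even at 300 µM. If 1 µM does nothing, check transfection efficiency, the construct and that your buffer contains calcium. If both lines respond to low doses, suspect a plasmid or cell mix-up, or capsaicin carried over in the tubing.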